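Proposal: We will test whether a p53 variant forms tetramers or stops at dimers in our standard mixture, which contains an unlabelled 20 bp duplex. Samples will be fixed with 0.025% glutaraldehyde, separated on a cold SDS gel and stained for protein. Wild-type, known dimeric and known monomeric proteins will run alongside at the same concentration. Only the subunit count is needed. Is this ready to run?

Review: The obvious objection is that fixative could join molecules that merely collide, but the monomeric control would expose that.

I also considered that the sizing treats one partner as gone after denaturation. Anchored or enclosed material often outlasts such treatment, and overlooking it matters if the remainder changes the reading or holds information you need. A short duplex can indeed stay with mildly fixed p53 through a cold SDS gel, so that labelled DNA reveals which assemblies carry it.

Your bands may therefore contain DNA. However, each duplex adds only about 12 kDa, whereas the tetramer runs near 260 kDa, far above the dimer. Retention cannot make one look like the other, and you are not asking which is loaded. Run the plan as written, and assign the stained bands against your protein controls.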